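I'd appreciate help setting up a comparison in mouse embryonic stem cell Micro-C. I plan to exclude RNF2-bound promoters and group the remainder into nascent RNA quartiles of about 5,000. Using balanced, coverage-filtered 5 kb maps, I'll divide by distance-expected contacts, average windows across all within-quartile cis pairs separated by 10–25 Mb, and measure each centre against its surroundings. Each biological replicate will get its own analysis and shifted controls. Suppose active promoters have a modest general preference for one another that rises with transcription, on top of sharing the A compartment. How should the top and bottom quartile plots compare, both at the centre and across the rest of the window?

Your quartiles differ in accessibility and compartment as well as transcription, so the first question is whether those differences cancel. Open promoters can yield more ligatable ends, but that acts mainly as a multiplicative factor per bin, which balancing removes. Any remainder would affect the whole central row and column, with the centre equal to their product. A real mutual preference should exceed that product.

Compartment sharing doesn't cancel on division by distance-expected contacts, because highly transcribed promoters sit in stronger A regions. However, it mostly varies over hundreds of kilobases or more, so in a window extending around 100 kb it raises the centre and surroundings similarly. Your local ratio removes most of it, and what remains should be a gentle mound, distinguishable from a promoter-sized spot.

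I also considered whether a few exceptional pairs could create the peak. With about 250 promoters per chromosome, each quartile should supply roughly 100,000 eligible pairs. For a hundred of them to raise the mean by 0.2, each would need about 200-fold enrichment. That is implausible at 10–25 Mb, especially after excluding RNF2-bound promoters, the likeliest source of exceptional contacts. Individual pixels can have huge ratios from a single read, but that is ordinary sparse sampling and averages out over this many pairs.

On your supposition, the top quartile should show a modest, compact central peak, a bin or a few bins wide, on a broadly elevated background above the distance expectation, possibly with faint arms through the centre. The bottom quartile should show little or no central peak, on a lower background near or somewhat below one. The centre-to-surroundings ratio should rise across quartiles from about one in each replicate. Shifted controls should lack the spot, although short shifts will retain some A-compartment elevation. Your comparison should work as planned.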